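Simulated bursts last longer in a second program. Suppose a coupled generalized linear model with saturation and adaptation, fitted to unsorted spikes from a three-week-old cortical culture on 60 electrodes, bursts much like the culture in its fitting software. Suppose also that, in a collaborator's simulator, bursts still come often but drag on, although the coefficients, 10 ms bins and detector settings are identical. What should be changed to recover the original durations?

Check first how each program draws spike counts. A model of this kind fitted with negative-binomial counts produces frequent, prolonged bursts when sampled with Poisson.

For a mean of λ, the swap lowers variance from λ + λ²/r to λ, where r is the shape parameter. Quiet stretches barely change, so bursts still begin easily. Inside a burst, however, the model loses noise that would have destabilized the high firing and stopped it earlier.

If the samplers differ in this way, take these steps.

1. Retrieve the r used in fitting.
2. Replace the Poisson draw with a negative-binomial draw having mean λ and that r.
3. Leave the coefficients and saturating nonlinearity alone.
4. Run the model on its own spikes and compare durations with the original software's. Use that as your reference, since even the original runs somewhat short of the culture.

Do not refit under Poisson to suit the simulator, as that trades long bursts for very rare ones. Include the sampler and r in every future transfer.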